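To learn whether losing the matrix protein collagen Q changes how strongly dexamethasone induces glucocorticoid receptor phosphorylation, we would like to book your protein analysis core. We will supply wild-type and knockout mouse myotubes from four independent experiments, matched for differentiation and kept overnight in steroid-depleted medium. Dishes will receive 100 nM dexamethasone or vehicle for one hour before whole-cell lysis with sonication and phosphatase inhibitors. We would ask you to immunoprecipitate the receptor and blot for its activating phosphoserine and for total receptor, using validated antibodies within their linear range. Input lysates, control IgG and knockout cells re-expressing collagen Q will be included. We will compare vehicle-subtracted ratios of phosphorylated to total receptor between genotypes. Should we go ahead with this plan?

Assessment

Dexamethasone binds the glucocorticoid receptor with a dissociation constant of roughly 5 nM, so 100 nM gives about 95 percent occupancy. Even if losing collagen Q somehow halved the available dose, we would still have about 91 percent. A small lipophilic steroid enters cultured cells within minutes, and an hour allows phosphorylation to develop well, so unequal delivery should not create a genotype difference. Overnight depletion also allows ample time for residual steroid to dissociate, and the vehicle dishes measure whatever baseline remains.

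The knockout could contain a different amount of receptor. If it had half as much with the same fraction phosphorylated, both bands would halve and the ratio would hold, given linear detection. Ligand would remain in excess too, since a milliliter supplies 100 picomoles, against perhaps 0.1 picomole of receptor per million nuclei. The inputs will show any change in abundance separately.

Activated receptor moves into the nucleus, so a gentle extraction could lose the very population we want. Here, whole-cell lysis with sonication recovers it, and the inhibitors protect its phosphate. Incomplete immunoprecipitation then lowers both signals together, while a marked preference for one form would show against the inputs. The antibody heavy chain runs near 50 kDa, well clear of the receptor at about 95 kDa, and control IgG covers nonspecific capture.

As for precision, if each induced response varies by about 20 percent, four experiments give a standard error near 14 percent on the genotype comparison. We should resolve a halving or doubling, with a confidence interval showing how much room remains for subtler changes. Subtracting vehicle adds little noise when induction is severalfold, as is usual at this site. Matched differentiation and re-expression address whether a difference belongs to collagen Q or to a peculiarity of the cultures.

Yes, we should go ahead as planned. I am confident that the design and its existing controls can support the comparison we want to make.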